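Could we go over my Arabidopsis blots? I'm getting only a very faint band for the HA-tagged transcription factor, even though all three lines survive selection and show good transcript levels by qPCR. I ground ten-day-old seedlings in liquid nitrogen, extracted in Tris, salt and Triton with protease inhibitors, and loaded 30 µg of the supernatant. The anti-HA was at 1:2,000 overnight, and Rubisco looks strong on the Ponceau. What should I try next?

Try a denaturing extraction first. Your transcription factor is probably in the discarded pellet, since Tris, salt and Triton often leave chromatin-bound proteins behind.

Add 200 µL of hot 2× Laemmli with fresh DTT per 100 mg of frozen powder, heat at 95 °C for five minutes, spin and load 15 to 20 µL. Run your usual supernatant and its SDS-boiled pellet alongside to locate the protein, plus wild type and an HA-positive control.

If it's faint everywhere, rapid turnover is next, so treat seedlings with 50 µM MG132 for four hours before harvest. If the positive control is weak too, try fresh anti-HA at 1:1,000 and a more sensitive substrate.

Failing that, enrich nuclei from 1 to 2 g of seedlings, which also removes most Rubisco.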